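A cell damage assay is meant to reveal how harmful different isolates of the yeast Candida are. In serum-free DMEM, a medium chosen for the host cells, most vaginal isolates barely form their invasive filaments and seem harmless, although the reference strain performs well. Any common condition can flatter whichever candidate it happens to suit.

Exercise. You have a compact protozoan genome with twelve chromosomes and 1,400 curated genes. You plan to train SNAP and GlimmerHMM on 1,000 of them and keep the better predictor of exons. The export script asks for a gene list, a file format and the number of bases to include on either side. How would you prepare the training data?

Solution. One preparation setting is about to serve two unlike programs. If their preferences differ, their scores will partly reflect how well that setting suits each. The flanking DNA corresponds to the medium, GlimmerHMM to the tolerant reference strain, and SNAP to the underrated isolates.

The direction has to be learned from experience, which is limited, and the cause is unknown. Lengthening flanks from 250 to the customary 1,000 bases can cost SNAP ten points of exon sensitivity and specificity, while GlimmerHMM holds steady. You could reject SNAP wrongly.

Flank length can matter as much as gene number, so tune it for each program. Reserve one chromosome for testing and separate genes for tuning. Export identical training genes with 250, 500 and 1,000 bases per side, and train both programs on every export. Choose each program's length by its exon scores on the tuning genes, then score the test chromosome once.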